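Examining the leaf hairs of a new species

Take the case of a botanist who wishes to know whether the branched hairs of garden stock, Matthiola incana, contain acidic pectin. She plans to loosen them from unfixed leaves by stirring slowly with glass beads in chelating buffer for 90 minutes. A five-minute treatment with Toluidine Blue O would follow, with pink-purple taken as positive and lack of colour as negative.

Compare a 5-minute stain with a 60-minute stain before accepting any negative. In Arabidopsis Col-0, most stirred hairs are pale at five minutes although they contain pectin, and they turn pink-purple within an hour. Stock need not behave the same way, but if it does, the short stain will miss its pectin.

Halve one preparation. For each time, combine 20 µL of suspension with 20 µL of dye, conventionally 0.02% (w/v) in water before mixing, and incubate in darkness at room temperature. Count about 50 hairs per half under brightfield, pale ones included, and calculate the pink-purple fraction.

Two high, similar fractions justify five minutes. If only the longer stain gives a high fraction, adopt it for every sample. If both halves are mostly pale, try 120 minutes and treat another portion with the pectin dye Ruthenium Red, checking both dyes on vortexed Col-0 hairs. Colour within the hair itself indicates pectin. When the control stains but stock stays pale with both dyes, proceed to a chemical pectin assay.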